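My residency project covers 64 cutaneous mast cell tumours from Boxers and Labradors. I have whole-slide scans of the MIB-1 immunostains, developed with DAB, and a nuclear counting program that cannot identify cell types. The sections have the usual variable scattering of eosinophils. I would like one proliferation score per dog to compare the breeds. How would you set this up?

Brown nuclei arise both from true Ki-67 labelling and from weak, nonspecific staining of granulocytes. Counting them all can therefore overstate proliferation in inflamed tumours, even per unit area. Bin nuclei by intensity and give each dog a score of strong nuclei per mm² of tumour. Try a central DAB optical density above 0.56, shifting it until eosinophils fail and clearly labelled mast cells pass. Keep the paler counts, and compare breeds again without markedly inflamed cases. The bias appears smaller this way, though strong staining isn't proven tumour-specific.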